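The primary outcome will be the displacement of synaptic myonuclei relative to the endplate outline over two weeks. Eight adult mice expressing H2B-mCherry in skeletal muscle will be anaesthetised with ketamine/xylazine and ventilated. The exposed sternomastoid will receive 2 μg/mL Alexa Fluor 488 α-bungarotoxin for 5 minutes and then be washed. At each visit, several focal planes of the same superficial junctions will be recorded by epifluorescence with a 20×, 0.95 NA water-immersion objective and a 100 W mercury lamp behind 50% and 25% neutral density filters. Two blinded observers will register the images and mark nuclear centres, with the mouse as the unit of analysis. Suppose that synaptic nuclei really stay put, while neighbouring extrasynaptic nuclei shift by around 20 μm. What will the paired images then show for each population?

Synaptic nuclei will reappear at the same positions within the endplate outline, with apparent displacements no larger than the registration and marking error, probably a few micrometres at most. Extrasynaptic nuclei will show a visibly changed arrangement, with shifts of around 20 μm, or roughly two nuclear lengths.

Bleaching of mCherry could in principle make nuclei hard to follow, but the two filters together pass only 12.5% of the excitation light, and a few focal planes require little total exposure. H2B concentrates the label in bright, compact objects, so modest fading would not move their apparent centres. Both populations receive the same illumination, and continued expression replenishes the label between visits. Bleaching should therefore neither hide movement nor create it.

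The branched bungarotoxin pattern is stable in adults and provides the reference for alignment. We will average displacement for each population within each mouse and compare the eight pairs of values, using disagreement between observers to estimate marking error. The extrasynaptic shift should stand well clear of that error.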